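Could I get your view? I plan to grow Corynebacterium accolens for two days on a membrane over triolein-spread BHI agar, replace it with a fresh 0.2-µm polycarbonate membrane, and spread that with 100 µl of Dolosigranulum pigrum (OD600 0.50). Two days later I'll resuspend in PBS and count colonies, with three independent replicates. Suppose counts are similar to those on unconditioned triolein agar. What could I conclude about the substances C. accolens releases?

During conditioning, C. accolens, which needs external lipid, uses lipase to split triolein and release oleic acid. Free fatty acids can damage the membranes of Gram-positive cocci such as D. pigrum, so the plate may well become inhibitory.

A D. pigrum cell, however, never touches that plate. It lands on fresh polycarbonate and spends two days receiving whatever crosses the pores. Sugars, amino acids and other soluble compounds arrive readily. Oleic acid is small enough to pass, but it is poorly soluble in water, tends to remain in residual triolein or surface deposits, and can adsorb to the polymer. Some will also have left with the first membrane. The cell could therefore receive a far lower dose than it would on the agar itself. That difference is plausibly enough to turn strong inhibition into ordinary growth, and the unconditioned control cannot reveal it.

The inoculum is also heavy, roughly 10^7 cells or more, and D. pigrum grows poorly on plain BHI. Similar counts could therefore reflect survival without growth, unless both exceed the starting count.

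Similar counts would show only that substances crossing the membrane had no detectable net effect. They would not show that C. accolens releases nothing inhibitory, and oleic acid inhibition is likely to be masked, possibly alongside some growth promotion. The next step is to plate serial dilutions directly on conditioned and unconditioned agar, in parallel with membranes, on a base that supports D. pigrum. Including oleic acid in both formats and a time-zero count would show whether the membrane protects the cells.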